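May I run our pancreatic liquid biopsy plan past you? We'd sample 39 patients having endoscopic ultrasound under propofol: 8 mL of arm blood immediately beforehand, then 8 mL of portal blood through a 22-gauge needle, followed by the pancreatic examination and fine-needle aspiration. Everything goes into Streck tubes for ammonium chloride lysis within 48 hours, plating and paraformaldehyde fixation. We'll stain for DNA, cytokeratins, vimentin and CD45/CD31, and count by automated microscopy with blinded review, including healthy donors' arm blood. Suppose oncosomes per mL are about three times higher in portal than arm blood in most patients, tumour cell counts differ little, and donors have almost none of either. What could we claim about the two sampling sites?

Let's follow an oncosome from the pancreas. It enters portal blood, then faces the liver, lungs and systemic dilution before reaching the arm, so a gradient is plausible. We draw both samples before aspirating the lesion, which excludes biopsy-induced shedding.

Our portal needle does cross gut wall and usually liver, where it could collect cytokeratin-positive fragments. To explain a threefold difference, these would have to supply two-thirds of the portal count in most patients and pass review as vesicles. We would expect that much tissue to bring nucleated epithelial cells too, inflating the apparent tumour cell count. Similar cell counts argue against this, without excluding a contribution. Wholesale fragmentation of cells in the needle is also unlikely, since its bore is close to a phlebotomy needle's and its length slows flow.

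The portal sample also contains propofol emulsion, but those droplets are submicron, heavily diluted, buoyant and free of cytokeratin, making them poor mimics.

Next come storage, lysis, spinning and plating, where we lose small or poorly adherent vesicles. Both samples take the same route, so we would need a threefold difference in recovery, and we have no good reason to expect one. Our counts describe the large vesicles retained on the slide.

We could claim that portal sampling yields about three times more assay-defined oncosomes per mL than paired arm sampling, with no evident advantage for tumour cells. Pancreatic release with downstream dilution or clearance is a reasonable explanation. We haven't established tumour origin or better diagnostic accuracy, since our donors supply only an arm-blood baseline.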